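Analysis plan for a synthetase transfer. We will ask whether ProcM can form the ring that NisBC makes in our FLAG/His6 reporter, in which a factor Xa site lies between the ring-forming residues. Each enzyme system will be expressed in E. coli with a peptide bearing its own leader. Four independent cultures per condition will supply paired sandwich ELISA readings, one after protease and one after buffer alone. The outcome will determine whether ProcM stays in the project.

The ProcM arm will carry HA instead of FLAG and retain His6, while the NisBC arm will keep FLAG. Changing only the leader and enzyme yields no resistant product from this reporter, which would lead us to discard a working synthetase. HA restores detectable resistance.

After confirming good undigested signals, we will calculate each culture's percent resistance as 100 times digested signal divided by mock-digested signal. Each construct will be compared with its own enzyme-free control. We will retain ProcM if the HA construct consistently exceeds that control, even if cyclization is partial.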